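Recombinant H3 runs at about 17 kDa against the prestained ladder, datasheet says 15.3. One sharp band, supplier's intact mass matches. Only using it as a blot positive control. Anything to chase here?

No, that is normal for H3. Histones are very basic and migrate more slowly on SDS-PAGE than their mass predicts, so H3 routinely appears at about 17 kDa. Prestained ladders are only approximate too. With one sharp band and a matching intact mass, you can go ahead and use it.

Start with 10 to 50 ng per lane, and transfer to a 0.2 µm membrane so it doesn't pass through. It should suit a total H3 antibody, but unmodified recombinant protein won't serve as a positive control for acetylation, methylation or citrullination.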